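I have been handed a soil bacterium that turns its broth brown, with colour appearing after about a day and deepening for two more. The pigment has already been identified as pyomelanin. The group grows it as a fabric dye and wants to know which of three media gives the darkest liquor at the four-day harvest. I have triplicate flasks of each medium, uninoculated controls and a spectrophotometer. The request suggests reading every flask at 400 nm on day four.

Is day four too late? It would be if I were looking for homogentisate, the precursor. That compound is transient, probably because it oxidizes and polymerizes, and it can be almost gone while a culture is still darkening. To detect it, I would have to sample at the first visible browning.

Here, though, the pigment is already identified, and the quantity wanted is the colour at harvest. The polymer accumulates as the precursor disappears, so that loss takes nothing away from my measurement. An early reading might only reward the medium that starts browning first. Day four is right.

I will spin down the cells, filter each supernatant and read it at 400 nm against its own uninoculated medium, incubated for the same time. Any sample beyond the linear range will be diluted along with its blank, and I will multiply the reading by the dilution factor. Then I will compare the three means, showing the spread between flasks, and report which medium gives the most colour.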